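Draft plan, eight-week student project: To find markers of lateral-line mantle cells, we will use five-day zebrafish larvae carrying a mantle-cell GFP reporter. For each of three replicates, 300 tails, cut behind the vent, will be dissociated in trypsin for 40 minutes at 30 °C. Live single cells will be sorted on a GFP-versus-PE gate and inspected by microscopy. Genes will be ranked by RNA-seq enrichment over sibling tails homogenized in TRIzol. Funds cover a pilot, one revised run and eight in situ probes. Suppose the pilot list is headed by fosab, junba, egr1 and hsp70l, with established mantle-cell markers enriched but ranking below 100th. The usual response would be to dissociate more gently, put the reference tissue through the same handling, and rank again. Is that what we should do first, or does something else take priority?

The genes heading your list are typical immediate early and stress genes, and your design gives them an obvious source. The sorted cells spend 40 minutes alive in warm trypsin and then pass through a sorter, while the reference is lysed at once. Still, with only one revised run, I would want to be sure that nothing else explains the ranking better.

The gate could admit autofluorescent pigment cells, but plotting GFP against PE separates those, and you inspect the sorted cells. Known mantle markers are enriched, and the leading genes do not suggest pigment cells, so purity is not the first problem. Cutting the tails also triggers a wound response, but a reference that stays alive equally long will share it. The 30 °C incubation is close to normal rearing temperature and well below a usual zebrafish heat shock, although it lets cells transcribe freely while trypsin strips their contacts. Trypsin also cleaves surface proteins, but your sort relies on intracellular GFP.

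Could mantle cells express these genes normally? They might, but the pilot cannot separate that from handling, and testing it by in situ would use half your probes. Simply deleting known stress genes would leave less familiar handling artifacts in the list. Finally, whole tails contain muscle that dissociation recovers poorly, so general epithelial genes can look enriched. A matched reference reduces that bias too.

Nothing here takes priority over the usual response, and I am confident that it is the right first step. Dissociate more gently, use live GFP-negative cells sorted from the same suspensions as your reference, and rank again before choosing probes. Since a shorter or colder digestion may release fewer mantle cells, check the GFP-positive yield on a few spare tails before committing the revised run.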